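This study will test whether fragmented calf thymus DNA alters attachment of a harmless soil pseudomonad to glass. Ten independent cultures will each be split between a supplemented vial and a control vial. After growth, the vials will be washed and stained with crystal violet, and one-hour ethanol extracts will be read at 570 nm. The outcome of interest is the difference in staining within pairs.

Total recovered dye will be the primary endpoint, because supplemented biofilms may retain more stain in ethanol, concealing an increase even with precise readings. Every drained vial will therefore receive an equal volume of 10% acetic acid for one hour, followed by another reading at 570 nm. Remaining color will trigger repeat extraction of all vials.

Blank-corrected readings will be converted to masses with solvent-matched standards and summed. We will report each fraction and declare staining unchanged only if the confidence interval for the paired difference in totals excludes our prespecified meaningful effect.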